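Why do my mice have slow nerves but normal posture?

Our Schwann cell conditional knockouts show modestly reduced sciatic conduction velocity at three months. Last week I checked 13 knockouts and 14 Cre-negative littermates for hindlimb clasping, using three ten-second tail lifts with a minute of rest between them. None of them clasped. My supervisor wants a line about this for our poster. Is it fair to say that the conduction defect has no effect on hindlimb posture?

You cannot say that yet, because you have only seen the first ten seconds, three times over. When neuropathy is slight, the hindlimbs can start wide, remain so through the first minute or two, and close only gradually. Healthy littermates usually keep theirs wide for six minutes. Fatigue might explain the delay, though that is untested, so do not count on rested lifts adding up to a long one.

Ask for welfare approval for a single continuous six-minute suspension. Use a fixed bar, point a camera at the abdomen, and take down any distressed animal. On coded videos, measure the angle between the hindlimbs during minutes 1–2 and again during minutes 4–5. One sensible but unvalidated way is to draw lines from the tail base to both heels every ten seconds, skip twisting or climbing frames, and average each window for each mouse.

The main question is whether knockouts are narrower than controls in the later window. If your controls also close, check the setup and background strain. Whatever you find, put the test duration on the poster.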